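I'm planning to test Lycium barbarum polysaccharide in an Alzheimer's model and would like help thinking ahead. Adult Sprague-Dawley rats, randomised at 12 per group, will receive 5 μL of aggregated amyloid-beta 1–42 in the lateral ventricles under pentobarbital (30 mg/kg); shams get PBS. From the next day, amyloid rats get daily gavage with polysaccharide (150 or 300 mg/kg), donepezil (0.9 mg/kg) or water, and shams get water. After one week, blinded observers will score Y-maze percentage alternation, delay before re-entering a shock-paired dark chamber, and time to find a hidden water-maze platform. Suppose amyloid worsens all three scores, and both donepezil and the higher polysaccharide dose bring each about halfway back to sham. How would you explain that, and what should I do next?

My first question is whether these scores could reflect movement, since both amyloid and treatment might alter activity. If amyloid made rats sluggish, they would take longer to reach the platform, but they would also take longer to enter the dark chamber, which would look like better memory. Hyperactivity could shorten that delay, but would not readily explain slower platform finding. Percentage alternation is also fairly insensitive to activity, provided the rats make enough arm entries.

A movement explanation therefore needs opposite effects in different tasks, with both treatments reversing each. I think that is unlikely, and swim speed, arm entries and pre-shock entry latency would check it without extra animals. Lingering anaesthetic or surgical effects are similarly unconvincing after a week, particularly as the shams share them.

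I would read the pattern as amyloid impairing learning and memory, with 300 mg/kg polysaccharide partly preventing or offsetting that impairment. Donepezil's effect shows that the model responds to a known cognitive drug, although similar improvement doesn't imply a shared mechanism. Because dosing starts a day after injection, the polysaccharide may be limiting early injury, perhaps through reduced inflammation or oxidative stress. That would not yet show reversal of established disease.

Next, I would add a platform-free probe trial and a visible-platform trial, then examine the hippocampus for neuronal survival, synaptic markers, glial activation and cholinergic function. I would follow with a delayed-treatment experiment, including polysaccharide-treated shams, to distinguish protection from recovery or general cognitive enhancement.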